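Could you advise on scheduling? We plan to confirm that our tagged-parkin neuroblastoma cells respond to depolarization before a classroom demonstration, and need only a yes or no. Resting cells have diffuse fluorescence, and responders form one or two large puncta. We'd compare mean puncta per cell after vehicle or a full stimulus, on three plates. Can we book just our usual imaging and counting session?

You are tallying things that can each contain many smaller things, which hides differences in how much is there. Fly physiologists face similar arithmetic when several transmitter packets, probably released together, are taken for one. In your cells, a punctum with half its parkin can still count once. If you were looking for partial inhibition, you would need total punctum area and intensity relative to cytoplasm.

Your question, though, is only whether a full stimulus does anything. Mitochondria may well crowd together, but crowding can't turn some puncta into none, so the contrast with diffuse resting cells survives. Mean counts can distinguish stimulated from unstimulated cells even with this morphology. Book the usual session, put vehicle and stimulated wells on each of the three plates, and compare their counts as planned.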